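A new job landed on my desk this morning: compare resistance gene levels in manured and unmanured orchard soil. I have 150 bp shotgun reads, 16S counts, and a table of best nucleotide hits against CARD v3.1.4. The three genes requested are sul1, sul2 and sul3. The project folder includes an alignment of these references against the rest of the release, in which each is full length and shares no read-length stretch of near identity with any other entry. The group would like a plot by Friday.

Can I trust one label per read? I couldn't if these references had shortened duplicates filed under other names. That happens in this release with OXA-33 and OXA-140, both pieces of OXA-4. With hits like those, I would find the complete allele containing them and confirm it by assembly before counting anything.

The alignment in the folder settles it, though. My three references are complete, and no other entry is close enough to tie for a well-matched read. The sul genes share a function, but their sequences are easy to tell apart at this read length. There is nothing to merge, and I don't need an assembly to separate them.

I'll use the existing assignments, with the same identity and alignment-length cutoffs for all soils. Each read counts once. For each gene, copies per 16S rRNA gene will be (gene reads / gene length) / (16S reads / 16S length). Then I'll draw three panels, one per gene, showing the individual manured and unmanured samples side by side. Friday looks fine.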